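When part of a population behaves unexpectedly, does it belong to that population at all? In flies, stimulating neurons with a nominally brain-restricted driver can give more sleep and then less. Blocking the driver outside the brain can remove the second phase alone, which probably originates in the nerve cord.

In human blood, fluorescent streptococcal capsule sugars mark B cells that recognise the capsule. They mark additional B cells as well, probably through receptors that bind sialic acid, and ordinary controls miss them. In both examples, being selected is mistaken for proof of identity.

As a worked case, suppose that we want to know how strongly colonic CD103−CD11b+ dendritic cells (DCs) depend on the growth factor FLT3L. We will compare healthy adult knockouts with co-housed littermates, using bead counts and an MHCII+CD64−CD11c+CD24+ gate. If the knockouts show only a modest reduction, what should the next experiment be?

A single set of markers decides membership here. Wherever another lineage carries that set, the measured response blends two biologies, and unresponsive outsiders make the target look resistant.

The gate corresponds to the driver or probe. The extra cells are macrophages that lack CD64, F4/80, CD88 and CX3CR1 and largely survive FLT3L deficiency. Their persistence shrinks the apparent loss, suggesting that the DCs scarcely need the factor. Unlike the fly's unwanted expression, they need no blocking, because further staining can separate them.

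In normal colon, approximately 30% of the CD103−CD11b+ cells in this gate are CD14+. That fraction contains real DCs too, so a CD14 dump would merely exchange one error for another. Repeat the comparison with both CD14 and CD26. Count CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately in every animal. The DCs should fall by half or more, while the macrophages should largely remain.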